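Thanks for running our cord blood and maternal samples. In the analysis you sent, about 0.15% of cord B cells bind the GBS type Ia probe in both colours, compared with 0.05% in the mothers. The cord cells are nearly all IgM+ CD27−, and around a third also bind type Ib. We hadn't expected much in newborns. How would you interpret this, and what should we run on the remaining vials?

My best bet is that these are naive, low-affinity or polyreactive B cells. The newborn repertoire is relatively rich in them, and multivalent probes detect weak IgM binding well, so this doesn't imply exposure in utero or protection. Ia and Ib are closely related structurally, making some true cross-reactivity plausible. Cord blood also has more transitional cells with high surface IgM, so compare it with the mothers' naive and transitional subsets as well as total B cells.

The main alternatives, which two-colour staining doesn't exclude, are binding to streptavidin, biotin or a linker, and Siglecs binding the capsules' sialic acid. The Siglec contribution in cord blood is uncertain, so report Ia/Ib double binders separately. Maternal IgG held on Fc receptors is less likely.

I'd use one vial from each of a few pairs, first splitting off tubes with and without a 10 µg/mL anti-Siglec-9 preblock. Siglec-mediated double binding should fall while Ia-only cells persist. Use the rest for competition, preincubating with about a 100-fold excess of unlabelled Ia, Ib or an unrelated polysaccharide and leaving it in during staining. Include Fc block, a biotin-loaded streptavidin decoy and an unrelated non-sialylated polysaccharide probe, plus IgD, CD10, CD24 and CD38. Blocking by Ia alone supports serotype specificity, blocking by both Ia and Ib suggests a shared epitope or competition for Siglecs, and binding to unrelated probes points to polyreactivity or reagent background.

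Save the other vials until that's clear, then sort single cells for BCR sequencing and antibody expression, keeping the Siglec block if it helped. I'd expect largely unmutated sequences. Test the antibodies in multivalent form, since weak binders can look negative as IgG.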